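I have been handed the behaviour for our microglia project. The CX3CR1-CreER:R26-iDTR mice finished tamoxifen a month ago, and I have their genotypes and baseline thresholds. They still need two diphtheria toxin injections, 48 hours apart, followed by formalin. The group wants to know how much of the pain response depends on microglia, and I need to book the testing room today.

My instinct is to book the morning after the second injection, for maximum depletion. But what else will be missing then? The month's delay protects blood monocytes and skin macrophages. Resident macrophages in the dorsal root ganglia stay sensitive to the toxin, and they can drive pain too. I would probably be crediting their effect to microglia, by an amount I cannot estimate.

Recovery gives me a way out. Ganglion macrophages regain their numbers by the third day, while spinal microglia are still scarce. If I inject on Saturday and Monday, I should therefore give formalin and score it on Thursday.

Little evidence backs that exact day, so I will first check cell counts in spare mice before toxin and two, three and four days after it.

I also need tissue from every mouse I score. I will stain cord and ganglia for Iba1 and paw skin for F4/80, looking for loss in the cord alone. Even a tidy drop confined to phase two would not excuse me from this, because removing macrophages can do that as well.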